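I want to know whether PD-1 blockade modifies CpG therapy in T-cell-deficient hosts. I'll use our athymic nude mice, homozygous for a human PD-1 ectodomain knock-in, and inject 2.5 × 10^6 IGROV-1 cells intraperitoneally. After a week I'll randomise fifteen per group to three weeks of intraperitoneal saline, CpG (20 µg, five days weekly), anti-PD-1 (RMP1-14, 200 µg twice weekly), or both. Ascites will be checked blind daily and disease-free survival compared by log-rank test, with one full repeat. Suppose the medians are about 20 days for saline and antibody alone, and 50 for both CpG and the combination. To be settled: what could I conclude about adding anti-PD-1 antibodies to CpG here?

Suppose I report that PD-1 blockade adds nothing to CpG, and that later proves unfounded. Randomisation and blinding were sound, the repeat agreed, and CpG moved the median from 20 to 50 days. What would all that have missed? Nothing in the design shows that the antibody ever bound its target.

So I check the reagent against the mice. RMP1-14 was raised against mouse PD-1 and recognises its extracellular domain. These animals are homozygous for a human ectodomain knock-in, so that domain has been replaced on both alleles. The mouse and human versions differ substantially, and RMP1-14 is not expected to cross-react. Meanwhile, the humanised receptor can still engage mouse PD-L1, as well as any human PD-L1 on IGROV-1 cells. The pathway can therefore keep working while the antibody circulates without a target. This failure is close to certain, and a higher dose or another repeat wouldn't fix it.

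Could blockade truly be ineffective without conventional T cells? It could, although nude mice retain NK cells and macrophages on which PD-1 might matter. I'd even find a null antibody-only arm unsurprising in these hosts, which is why the mismatch could pass unnoticed. A true lack of effect and a non-binding antibody predict the same four medians.

I could conclude that CpG prolongs disease-free survival here, but nothing about adding PD-1 blockade, because the combination is effectively CpG plus irrelevant rat IgG. Before starting, I'd switch to a human PD-1 blocker such as nivolumab or pembrolizumab, with a matched isotype control, or keep RMP1-14 and use nude mice with wild-type PD-1. I'd confirm binding and receptor occupancy on PD-1-positive peritoneal cells from treated animals. Only then would matching survival curves count as evidence that blockade adds little to this CpG regimen.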